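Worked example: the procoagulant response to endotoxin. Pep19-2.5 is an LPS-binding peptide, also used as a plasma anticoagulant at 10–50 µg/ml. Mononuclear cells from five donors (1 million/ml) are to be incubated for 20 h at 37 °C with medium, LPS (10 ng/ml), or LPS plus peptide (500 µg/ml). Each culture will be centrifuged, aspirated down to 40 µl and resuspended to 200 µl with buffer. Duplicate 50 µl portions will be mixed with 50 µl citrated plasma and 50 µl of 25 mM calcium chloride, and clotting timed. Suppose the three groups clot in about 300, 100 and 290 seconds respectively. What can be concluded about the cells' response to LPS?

Clotting time reflects both tissue factor on the cells and any anticoagulant transferred with them. These cells are never washed, so the residual 40 µl contains peptide at up to 500 µg/ml. Resuspension dilutes it fivefold to 100 µg/ml, and the assay dilutes it threefold to about 33 µg/ml, within its anticoagulant range.

The fall from 300 to 100 seconds shows that LPS makes the cells procoagulant. The 290 seconds cannot establish that the peptide prevented this response, because carryover could slow clotting even with fully activated cells. Wash the cells thoroughly, include LPS-stimulated cells given peptide only at harvest, and measure tissue factor protein or mRNA.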